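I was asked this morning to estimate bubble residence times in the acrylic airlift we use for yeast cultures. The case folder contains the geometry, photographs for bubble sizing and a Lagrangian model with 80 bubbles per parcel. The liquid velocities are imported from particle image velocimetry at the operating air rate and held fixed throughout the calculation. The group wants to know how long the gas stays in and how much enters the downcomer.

Could grouping the bubbles slow the loop? That happens when parcels drive the computed liquid flow and their force scales with the square root of bubble count, as it has by default in M-Star. The remedy then is a third-law coupling exponent of 1. My liquid field is measured and fixed, though, so no bubble force feeds back into it and the exponent has nothing to weaken. I will keep the parcels, release them at the sparger, record their exit times and count the share of gas carried into the downcomer.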